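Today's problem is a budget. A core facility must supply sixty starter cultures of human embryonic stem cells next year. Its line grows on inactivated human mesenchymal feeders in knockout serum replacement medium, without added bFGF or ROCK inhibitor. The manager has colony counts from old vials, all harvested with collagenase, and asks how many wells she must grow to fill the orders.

Before dividing, question the yield. Those counts describe clumps, and in this particular system, freezing Accutase single cells can produce more colonies. Her records could make her overbuild.

There is no dependable conversion factor, so have her freeze sister wells each way. She thaws both onto mesenchymal feeders, leaving out bFGF because it suppresses recovery there. At day 12, mean undifferentiated colony count divided by the fraction of a source well plated gives the yield. Using the better harvest, wells required equal sixty times the colonies needed per starter, divided by that yield.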